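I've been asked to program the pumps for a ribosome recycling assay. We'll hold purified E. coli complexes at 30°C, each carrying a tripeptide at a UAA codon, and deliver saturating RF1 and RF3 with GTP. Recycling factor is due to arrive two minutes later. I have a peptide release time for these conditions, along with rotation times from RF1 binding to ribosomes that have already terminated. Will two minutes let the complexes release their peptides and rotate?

The usual estimate is the release time plus the mean time from RF1 binding to rotation. My rotation times come from rebindings, so I should think about when those can stand in for a first termination.

They do so badly at 20°C. At that temperature, E. coli ribosomes with very short peptides take about 30 s to rotate after RF1 first arrives, even in saturating RF3. Rebindings skip nearly all of that wait, and a schedule built on them would need redoing with first bindings.

Our chamber will be at 30°C, though, where the extra delay amounts to roughly one second. I only need to know whether the ribosomes finish within 120 s. Release and RF3-driven rotation together take on the order of a second, and another second cannot change the answer.

So I'll add the two times I already have, with no further measurement. Two minutes leaves ample room, and I'll program the recycling factor injection as proposed.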